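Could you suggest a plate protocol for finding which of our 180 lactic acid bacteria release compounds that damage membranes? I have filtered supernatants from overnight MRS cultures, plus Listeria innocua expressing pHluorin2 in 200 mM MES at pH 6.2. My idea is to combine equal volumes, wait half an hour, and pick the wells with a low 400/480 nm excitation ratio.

Bring every supernatant to pH 6.2 with NaOH before it meets the cells, and add a reading at 440 nm. Despite your MES, acidic, lactate-rich broth can dim pHluorin2 and erase both excitation peaks. The ratio could then hide real producers or flag inactive strains.

After 30 minutes, measure emission at 520 nm with excitation at 400, 440 and 480 nm. Accept a ratio only when F440 < (F400 + F480)/2, which confirms the trough between the peaks. Apply this to apparent negatives too. A failing well is invalid, so check its pH and retest.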